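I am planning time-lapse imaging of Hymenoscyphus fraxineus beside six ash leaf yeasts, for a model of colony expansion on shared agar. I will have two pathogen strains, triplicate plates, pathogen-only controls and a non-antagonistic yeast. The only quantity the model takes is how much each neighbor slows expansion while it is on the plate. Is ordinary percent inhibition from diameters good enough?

Yes, it is. Diameters become misleading when people use them to choose biocontrol candidates and assume that a smaller colony is less able to recover. With this fungus, yeasts giving similar, moderate inhibition can leave mycelium that regrows well or not at all, so that kind of screen needs a transfer to fresh medium too.

Your model asks only about expansion with the neighbor present. Diameter measures that directly, and nothing the mycelium did later on another plate would alter the value.

Use frames taken before the controls reach the edge. At matching times, calculate 100 × (C − T)/C, where C is the mean diameter alone and T is the mean diameter beside the yeast. Keep the two strains separate and show the spread among your triplicates. Report the non-antagonistic yeast alongside the rest, since even an inactive neighbor trims growth by around 15–30%, and only slowing beyond that should be credited to antagonism.

Go ahead with the diameters, and skip replating for this job.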